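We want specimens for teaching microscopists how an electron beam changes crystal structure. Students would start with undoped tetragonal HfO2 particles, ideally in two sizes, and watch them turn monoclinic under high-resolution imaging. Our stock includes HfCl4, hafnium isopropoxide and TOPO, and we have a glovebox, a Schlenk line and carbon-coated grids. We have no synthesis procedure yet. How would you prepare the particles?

Your exercise depends on starting with a form that the material doesn't ordinarily adopt. Getting such a form often depends on the conditions at the moment crystals first appear, and in a gradually heated mixture, that moment may come long before the target temperature.

If you simply combine these reagents and ramp to 340 °C, you will get monoclinic rods. They probably nucleate during heating, where growth along one axis is preferred. Your students would have no transformation to watch, or might blame the beam for a phase that was there all along.

Make tetragonal dots by dropping the premixed solids into TOPO that is already hot. For each batch, mix 2 mmol of each precursor in the glovebox and seal the powder in a transfer vessel. Heat 10 g of degassed TOPO under argon, one batch to 340 °C and the other to 390 °C. Tip in all the powder against an argon counterflow while stirring vigorously, using a shield and hood for the flammable, corrosive vapors. Hold for two hours initially, cool to about 80 °C and wash with acetone. Both batches should be tetragonal, which you can confirm by X-ray diffraction before class. The size difference is modest, with lengths near 4.3 nm from 340 °C and 3.7 nm from 390 °C.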